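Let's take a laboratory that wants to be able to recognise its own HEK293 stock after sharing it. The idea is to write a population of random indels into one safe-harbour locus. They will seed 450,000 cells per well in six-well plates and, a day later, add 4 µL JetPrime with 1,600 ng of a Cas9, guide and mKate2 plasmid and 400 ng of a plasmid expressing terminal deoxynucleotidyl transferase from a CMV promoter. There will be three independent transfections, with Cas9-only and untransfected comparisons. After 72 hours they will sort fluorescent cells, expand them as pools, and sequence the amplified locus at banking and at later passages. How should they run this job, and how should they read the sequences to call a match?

One thing to consider is whether TdT harms the cells being marked. It adds untemplated bases to free DNA ends, mainly the Cas9 break here, and its expression from a minority plasmid is transient. It would have to kill most transfected cells to spoil the fingerprint, which is unlikely in HEK293. Modest losses still leave thousands of founders, and comparing sorted yield and regrowth with Cas9 alone will reveal anything serious.

The more relevant issue is what the sequencing measures, namely allele frequencies in a pool. Cas9 repair favours the same few outcomes with a given guide, so unrelated pools will share common deletions and short insertions. If TdT did nothing, you would still see plenty of indels, and mKate2 would still glow because it reports only the Cas9 plasmid. Success should appear as more frequent and more varied insertions than with Cas9 alone. Untransfected cells show the PCR and sequencing background.

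Drift could also erase rare alleles, but it should take a severe bottleneck or prolonged selection to remove the resemblance across hundreds of variants. Single-cell cloning would do so.

I would run it as planned and expect distinguishable pools. Keep the three transfections separate, collect roughly 50,000 or more cells from each if possible, and bank once fluorescence has faded and editing has settled. Carry large populations at each split. Sequence duplicate PCRs from about 0.5 to 1 µg of DNA at roughly 100,000 reads each. Remove unedited reads and background variants, then compare allele identities and frequencies using a measure such as Bray–Curtis dissimilarity, checking especially the longer insertions. Set the threshold in the gap between passages of one pool and independently transfected pools. Call a match when a sample falls within the former range and shares that stock's distinctive insertions, and treat intermediate scores as inconclusive.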